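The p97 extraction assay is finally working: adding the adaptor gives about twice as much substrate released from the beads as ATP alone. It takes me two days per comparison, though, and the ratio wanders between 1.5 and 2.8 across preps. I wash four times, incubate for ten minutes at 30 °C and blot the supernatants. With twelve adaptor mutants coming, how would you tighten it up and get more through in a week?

I would move to a fluorescent substrate read in a plate, and compare every mutant with wild type on the same bead batch. Much of the wandering probably comes from dividing by a small, noisy ATP-only signal.

1. Prepare one large batch of substrate and single-use aliquots of p97 and adaptors. Wash the loaded beads four times in bulk, then dispense from continuously mixed slurry.
2. Run wild type at 2, 5, 10 and 20 minutes, then titrate the adaptor. Choose a time in the linear range and a subsaturating concentration, so that partial defects show.
3. Use magnetic beads or a 96-well filter plate, starting and separating reactions with consistent timing. Add ATP regeneration if release slows early.
4. Run all twelve mutants in triplicate, with wild type, ATP alone and no ATP on every plate. That takes 45 wells, plus a few for total input.
5. Calculate the fraction released, subtract ATP alone, and express each mutant relative to wild type. Repeat on three days, confirming interesting mutants with an independent prep.

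Validate the fluorescence against your blot once. A small dye is safer than GFP, which can lose fluorescence when p97 unfolds it. If labelling is impractical, dot blot the supernatants beside an input dilution series, provided your antibody gives a single clean band.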